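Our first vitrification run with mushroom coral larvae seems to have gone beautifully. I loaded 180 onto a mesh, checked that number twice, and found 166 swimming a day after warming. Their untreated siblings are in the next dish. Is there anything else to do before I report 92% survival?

Yes, measure their volumes. Limited evidence suggests that vitrified larvae can crack into smaller, normal-looking swimmers, so you may have counted some animals repeatedly.

Keep only well-shaped bodies swimming directionally. Photograph about 100 of these and 100 siblings, chosen randomly, with a scale. Calculate V = (4/3)πb²c, where b is half the long axis and c is half the short axis, and compare medians. Report that ratio with your revised percentage. If the warmed swimmers are much smaller, call the percentage swimmer yield, an upper limit on whole-larva survival.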